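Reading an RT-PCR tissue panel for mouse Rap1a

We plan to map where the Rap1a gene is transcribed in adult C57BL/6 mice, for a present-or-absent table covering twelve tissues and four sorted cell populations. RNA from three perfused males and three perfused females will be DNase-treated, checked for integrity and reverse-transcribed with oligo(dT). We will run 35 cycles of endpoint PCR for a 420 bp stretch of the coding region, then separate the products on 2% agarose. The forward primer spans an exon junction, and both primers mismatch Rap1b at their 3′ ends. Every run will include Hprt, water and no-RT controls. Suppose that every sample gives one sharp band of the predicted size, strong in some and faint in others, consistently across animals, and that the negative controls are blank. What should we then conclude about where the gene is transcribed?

A sharp 420 bp band tells you that the cDNA contains two primer sites the right distance apart. Assigning it to Rap1a depends on whether any other template could supply them.

Rap1b is an unlikely source, given the 3′ mismatches in both primers. Genomic DNA and reagent contamination are well covered by DNase treatment and the blank no-RT and water lanes. Perfusion also reduces the contribution from blood, although a positive tissue still won't tell you which resident cells made the RNA.

The harder case is a retrocopy, a spliced message that was copied back into the genome elsewhere. These can be nearly identical to their parent gene, and I believe mouse Rap1a has such copies, with a real possibility that they are transcribed. A retrocopy already has its exons joined, so your junction primer could bind it and give exactly the same product length. Its RNA, if polyadenylated, would be primed by oligo(dT), survive DNase and give a band only after reverse transcription. Every control would look perfect, and because the mice are inbred, the pattern would repeat across animals.

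Band strength doesn't settle this. After 35 cycles, a faint band could be scarce Rap1a message or a retrocopy transcript, and a strong one could be a mixture. Rap1a probably is broadly transcribed, given its general role in adhesion and signalling, but that expectation cannot verify each entry in your table.

I would conclude that all sixteen sample types contain RNA from Rap1a or a closely related copy, and I am confident the gel alone can go no further. Before marking the gene itself present, align the amplicon against the C57BL/6 genome to find any copies your primers could amplify. If there are any, sequence the products from each sample type deeply enough to resolve mixtures, and score Rap1a only where reads carry its distinguishing bases.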